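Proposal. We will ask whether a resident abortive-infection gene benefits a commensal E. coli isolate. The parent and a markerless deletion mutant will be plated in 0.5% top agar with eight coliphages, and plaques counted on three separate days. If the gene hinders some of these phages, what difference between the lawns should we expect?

Review. Each phage particle gets a pass-or-fail test, and when passing is easy, poor performers score as well as good ones. Honeybees extend their proboscis equally often to well and poorly learnt odours at training strength, probably because a faint memory is enough.

Here, a hindered phage probably still makes enough progeny to form a plaque. You may therefore see little difference on all three days, and dismiss a useful gene.

Plaque counts can understate defense, so add liquid multiplication for all eight phages. Infect equally dense, equally fast-growing parent and mutant cultures at 0.001 to 0.01 phage per cell. Sample at around three hours, after hundredfold amplification on the mutant but before its yield levels off. Titer cell-free samples on the mutant, using three biological replicates. Write "no defense detected" only where both assays are negative.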